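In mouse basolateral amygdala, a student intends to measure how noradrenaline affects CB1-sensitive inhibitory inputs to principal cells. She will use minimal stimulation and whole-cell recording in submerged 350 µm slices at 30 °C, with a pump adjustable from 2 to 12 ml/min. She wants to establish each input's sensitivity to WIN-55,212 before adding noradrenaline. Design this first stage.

Model answer. The first treatment only sorts the inputs, but it uses a hydrophobic molecule that must then be cleared. Clearance of such molecules is often poor after a long soak, probably because more has entered the tissue. Limiting exposure to what the decision requires may preserve reversibility.

Driving WIN to steady state would probably leave these inputs inhibited, and any further suppression by noradrenaline might then be underestimated.

WIN is not necessarily irreversible in slices. In 300 µm rat hippocampal slices at 32 °C and 10-12 ml/min, 1 µM for 2 minutes lowers sensitive IPSCs by about 40%, and around 5 minutes of plain washout can restore them. Her slices are thicker, cooler and from another region, so recovery is only a possibility. She should adopt that flow, match the thickness and temperature if she can, and pilot the 2-minute pulse without antagonist. The pilots should show a distinguishable dip and a stable return to baseline, which each later recording must also show before noradrenaline. If recovery fails, she should classify by depolarization-induced suppression of inhibition or move WIN to the end.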